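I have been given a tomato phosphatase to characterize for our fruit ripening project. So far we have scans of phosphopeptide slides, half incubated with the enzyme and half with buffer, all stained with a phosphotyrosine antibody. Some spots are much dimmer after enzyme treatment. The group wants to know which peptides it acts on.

Dim spots tell me only that less antibody bound. Enzyme clinging to an intact phosphopeptide could do that too. I'll run a catalytically dead mutant at equal concentration and investigate any spots it also dims. I'll stain for retained enzyme, and strip both treated and buffer slides with urea before phosphotyrosine staining, since recovered signal would mean the phosphate was just covered. Then I'll incubate the best peptides with enzyme in solution and look for dephosphorylated product by HPLC. Until that is done, I can only call them candidates.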